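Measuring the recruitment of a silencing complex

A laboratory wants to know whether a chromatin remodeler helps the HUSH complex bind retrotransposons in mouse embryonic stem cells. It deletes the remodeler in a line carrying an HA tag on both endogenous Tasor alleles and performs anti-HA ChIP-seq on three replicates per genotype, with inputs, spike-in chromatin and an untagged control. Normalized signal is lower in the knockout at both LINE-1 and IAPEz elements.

Before equating a protein's signal with the occupancy of a complex, ask whether that protein also reaches chromatin by another route. The question matters when HUSH is followed through MPP8, which binds independently of HUSH, notably at TRIM28-bound LTR elements such as IAPEz. There, MPP8 signal can rise while HUSH is being lost, so one must measure TASOR in every condition and sort the MPP8 changes by TRIM28 occupancy.

Here the tag is on TASOR itself, the subunit that defines HUSH. Independently bound MPP8 is not what the antibody recovers, so the ordinary analysis is correct.

Call peaks against input and discard those also found in untagged cells. Scale each library by its spike-in, calculate log2(knockout/control) at each peak, and test the differences across replicates. Summarize by repeat family as usual. A reproducible negative value means that HUSH occupancy has fallen, at IAPEz as well as at LINE-1 elements. A routine HA immunoblot will show whether the cells contain less TASOR or merely place less of it on chromatin.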